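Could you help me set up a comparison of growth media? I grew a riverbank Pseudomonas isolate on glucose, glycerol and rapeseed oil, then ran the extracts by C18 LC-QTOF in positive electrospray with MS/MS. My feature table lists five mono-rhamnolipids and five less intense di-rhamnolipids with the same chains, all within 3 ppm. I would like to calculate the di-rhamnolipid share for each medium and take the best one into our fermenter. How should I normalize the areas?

A ranking made straight from that table could select a medium for a product your cultures do not contain. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably by picking up rhamnose released in the electrospray source. These ions have the correct formula, so neither 3 ppm accuracy nor sugar losses in MS/MS prove production. Validate the entries before normalizing.

1. For every medium, overlay the extracted ion chromatograms of each pair with identical chains, 146.0579 Da apart. For sodiated C10-C10, use m/z 527.3191 and 673.3770.

2. Keep both entries only if each has its own peak. A real di-rhamnolipid normally elutes earlier on C18.

3. Merge entries that share an apex and shape. Where the lighter ion dominates and the heavier has no separate peak, provisionally assign the mono-rhamnolipid. Do not assume the heavier ion is the parent. Repetition across your five pairs and in a second separation strengthens the assignment.

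4. Confirm the direction, since real di-rhamnolipids also shed sugar. Run standards of both classes to show that your gradient resolves them, and see whether pure mono-rhamnolipid at your sample concentration generates the heavier ion. This matters because the evidence for sugar addition is limited and there is no established intensity cutoff. Dilution should preferentially suppress the artifact but is only supporting evidence, while lowering the cone voltage is ambiguous.

5. Assign chains from MS/MS of the accepted compounds. A loss of 170.131 Da marks a terminal saturated C10 unit, and the other chain follows by difference.

6. Label congeners putative unless confirmed by a standard or NMR, and list their coeluting partners as probable source artifacts.

Then calculate di/(mono + di) using calibrated amounts from accepted peaks only. If no separate di-rhamnolipid peak remains, report it as not detected in these media and rank them by mono-rhamnolipid yield. The isolate might still make it under other conditions.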